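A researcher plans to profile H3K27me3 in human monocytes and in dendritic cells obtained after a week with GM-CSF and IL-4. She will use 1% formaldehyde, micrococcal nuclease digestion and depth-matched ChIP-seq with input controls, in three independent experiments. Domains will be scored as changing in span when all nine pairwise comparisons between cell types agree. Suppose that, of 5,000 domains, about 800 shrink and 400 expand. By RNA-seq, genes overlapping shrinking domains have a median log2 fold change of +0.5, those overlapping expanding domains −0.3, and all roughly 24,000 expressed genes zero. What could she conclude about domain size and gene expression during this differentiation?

Agreement in all nine comparisons means that all three spans from one cell type exceed all three from the other. The comparisons share samples, so with no true difference and interchangeable replicates, this happens one time in 20 for each direction. Up to roughly 250 shrinking and 250 expanding calls could thus arise by chance. The observed 1,200 clearly exceeds that, although individual calls, especially expansions, are less secure.

Could selecting noisy domains also create the link to expression? Variable domains might contain atypical genes, but random span errors would send those domains into either class alike, giving both a similar expression shift. Here the classes move in opposite directions around an overall median of zero, and expression comes from a separate assay. Chance calls would mainly dilute that contrast. Matched depth and input controls also limit systematic differences in where boundaries are drawn, so noisy selection is a poor explanation for the pattern.

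The shifts fit the repressive role of H3K27me3 and are modest, at about a 1.4-fold rise and a 19% fall. They are group medians, so not every gene follows them, and they do not establish whether chromatin or transcription changes first.

She can conclude that changes in H3K27me3 domain span are inversely associated with changes in expression during this differentiation. Shrinkage is the more common change and accompanies increased expression, while expansion accompanies decreased expression.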